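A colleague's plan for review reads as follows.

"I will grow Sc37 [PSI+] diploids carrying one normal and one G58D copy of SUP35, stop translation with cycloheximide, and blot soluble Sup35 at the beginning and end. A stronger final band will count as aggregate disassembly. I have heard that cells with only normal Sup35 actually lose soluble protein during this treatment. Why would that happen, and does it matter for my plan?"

A quick reading of your blot could declare G58D inactive when it is having a real effect. In Sc37 cells, as in Weak cells, wild-type soluble Sup35 falls once translation stops. G58D at a 1:1 ratio removes the fall, so two equally strong bands may be your positive result.

The decline probably occurs because aggregates go on capturing monomer faster than they release it, while nothing new is being made. With G58D, the pool holds up because of the disaggregase Hsp104, and inhibiting Hsp104 with guanidine lowers it again. This points to enhanced disassembly, though the assay does not measure release directly and slower capture could contribute.

I would revise the plan in this way.

1. First chase the wild-type Sc37 strain alone for 1.7 hours. The pattern is established for tetO2 expression in 74-D694 diploids, so confirm the baseline in your own strain.
2. Split the starting and final lysates. Incubate one portion in 2% SDS at 53°C and take the Sup35 entering the gel as soluble. Heat the other to 100°C for the total.
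3. If soluble protein declines while total holds, stop treating an unchanged band as the no-effect result. If total declines too, look for degradation or lost sample.
4. Chase the wild-type and G58D Sc37 strains together, and calculate R = soluble after / soluble before for each. Compare the mutant's R with the wild-type R instead of with 1. This is the change that matters most.
5. Run a parallel mutant culture with cycloheximide plus guanidine hydrochloride. A reasonable first dose is 3 mM, borrowed from other Hsp104 assays.
6. If you also want to claim curing, count prion-free colonies separately.

Replace your stronger-band criterion. Report indirect evidence of enhanced disassembly if the mutant's R is above the wild-type R and guanidine brings it down.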